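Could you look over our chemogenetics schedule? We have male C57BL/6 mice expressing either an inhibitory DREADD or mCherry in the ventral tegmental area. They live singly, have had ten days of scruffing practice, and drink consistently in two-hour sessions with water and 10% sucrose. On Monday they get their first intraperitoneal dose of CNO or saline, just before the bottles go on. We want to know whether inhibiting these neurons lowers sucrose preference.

Move Monday's test back about two weeks. Scruffing does not prepare a mouse for the injection itself, which can send it to the water bottle without changing how much sucrose it takes. Since preference is sucrose divided by total intake, all your groups could drop, imitating or obscuring an effect of inhibition.

First, log each fluid for three or four sessions without injections, subtracting the drip from an empty cage. Then inject saline right before the bottles go on, every day until the CNO test. Include weekends, as the extra drinking can keep returning on an every-other-day schedule.

Let water on injected days tell you when to start. Three sessions running with water and preference back in their original ranges is a sensible threshold, though it has not been validated. If water remains high, keep going, however steady sucrose looks.

Take the last saline sessions as baseline, and retain your saline and mCherry controls on test day. Examine both volumes first. If every group drinks more water, habituate longer and repeat. A lower ratio with intact sucrose drinking would not establish that these neurons support reward.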